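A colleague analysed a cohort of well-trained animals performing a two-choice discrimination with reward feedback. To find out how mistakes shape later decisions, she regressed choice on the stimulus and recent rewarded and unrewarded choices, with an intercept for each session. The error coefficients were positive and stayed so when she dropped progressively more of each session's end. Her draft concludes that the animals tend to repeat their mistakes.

The conclusion is premature. Animals can abandon the stimulus mid-session, favour one side, and recover. Trimming and session intercepts both miss these episodes, which may supply enough of an expert's errors to disguise switching as repetition.

Look for positive error weights that stay level across lags, and for repetition becoming likelier as errors accumulate in a row.

The main analysis should estimate engagement on each trial. Fit a hidden Markov model with a logistic stimulus-plus-bias rule per state (a GLM-HMM), restarting several times and selecting one to four states by held-out session likelihood. Treat states with steep psychometric curves and rare easy errors as engaged. Starting from a posterior cutoff of 0.8, rerun the regression within each class, preserving the original lags. Show engaged, disengaged and pooled weights with intervals and error counts, then vary the cutoff and repeat both diagnostics.

A reversal is not guaranteed, as its evidence comes from a single task. Any switching must exceed what the same pipeline produces from simulated animals that change state but ignore history. If one state predicts equally well and neither diagnostic appears, the pooled fit can stand.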